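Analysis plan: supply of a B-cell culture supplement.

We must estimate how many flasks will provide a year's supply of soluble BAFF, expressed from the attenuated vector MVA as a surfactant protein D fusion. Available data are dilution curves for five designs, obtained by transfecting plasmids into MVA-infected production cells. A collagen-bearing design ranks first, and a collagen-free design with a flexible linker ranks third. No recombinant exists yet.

Flask numbers will be calculated only from recombinant output. Collagen-bearing fusions can lead after transfection yet express poorly from the genome, despite identical cassettes and cells. This risk is untested in MVA, and no correction factor exists.

We will construct the first- and third-ranked designs in parallel, then compare verified, titred stocks at equal multiplicity and harvest time. Units per millilitre will be the dilution factor reaching a fixed, unsaturated response. The design with reproducibly more units will proceed, whatever its earlier rank. Flasks required will equal annual units needed divided by units harvested per flask.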